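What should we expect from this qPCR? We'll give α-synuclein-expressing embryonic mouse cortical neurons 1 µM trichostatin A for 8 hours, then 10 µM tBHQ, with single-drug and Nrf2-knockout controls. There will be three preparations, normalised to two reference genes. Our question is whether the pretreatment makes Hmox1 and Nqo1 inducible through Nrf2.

Your activator brings some stress of its own, which matters whenever that stress can erase the downstream benefit being scored. In these neurons tBHQ fails to lower α-synuclein even after de-repression, possibly because oxidative stress favours aggregation. Work on protein burden therefore calls for nanomolar CDDO-TFEA, which spares neurons induction of the stress gene Jun at equivalent Nrf2 activation.

Your question, however, stops at transcription. The stress may well occur, but this pairing can induce Nrf2 targets regardless, and your knockout will identify any induction by another route.

Keep tBHQ and run it as planned. Expect little Nrf2-dependent response to tBHQ alone, and a rise in both transcripts after the combination that is lost or much reduced in knockout neurons.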